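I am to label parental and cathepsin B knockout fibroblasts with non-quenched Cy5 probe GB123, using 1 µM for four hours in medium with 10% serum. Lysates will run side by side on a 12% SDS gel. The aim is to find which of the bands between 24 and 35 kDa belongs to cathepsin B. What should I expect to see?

I will be reading a whole molecule's signal as evidence about its warhead. Agents can produce effects without their defining feature, just as unrelated proteins can mimic the behavioral shift from overexpressing an enzyme in fly clock cells.

That will probably happen here. Non-quenched Cy5 probes, including the inactive amide, label serum albumin strongly, and the signal survives SDS-PAGE near 66 kDa. Only with quenched probe is it weak.

To mislead me, though, albumin would have to enter my comparison, and it runs far above my window. I am asking which small band needs a particular gene, and I am not totaling lanes.

I will load equal protein and compare as planned. I expect a bright upper band in both lanes, and I will assign to cathepsin B the lower band that the knockout lacks.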